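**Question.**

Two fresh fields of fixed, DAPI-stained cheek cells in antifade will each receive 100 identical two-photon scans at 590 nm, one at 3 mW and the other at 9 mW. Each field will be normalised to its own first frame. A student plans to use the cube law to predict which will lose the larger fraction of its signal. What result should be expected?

**Model answer.** Uneven staining might seem a problem, but each field is its own reference.

The student is transferring a numerical rule between classes, which can misstate an effect's size, just as adult landmarks underestimate the depth of a brain-wave reversal in young rats. Indeed, limited evidence puts this preparation's bleaching exponent above 1 but no higher than 2, so tripling power speeds fading 3–9 times rather than 27.

That would matter for a numerical forecast, but the question asks only for an order at equal frame numbers. Every positive exponent gives the same order, so no calibration is needed. The student should predict that the 9 mW field will lose the larger fraction.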